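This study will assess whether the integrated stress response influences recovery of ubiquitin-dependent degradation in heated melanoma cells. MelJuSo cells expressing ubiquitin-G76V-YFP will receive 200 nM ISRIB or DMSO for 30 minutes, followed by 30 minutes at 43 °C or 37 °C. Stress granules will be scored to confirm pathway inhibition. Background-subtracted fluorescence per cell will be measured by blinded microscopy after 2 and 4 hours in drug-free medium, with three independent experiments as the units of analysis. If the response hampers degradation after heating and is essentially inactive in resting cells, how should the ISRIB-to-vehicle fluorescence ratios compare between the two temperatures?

We can treat fluorescence as a balance between synthesis and removal. As rough figures, suppose heat stretches the reporter's half-life from 30 minutes to two hours, and ISRIB brings it back to one. With equal synthesis, we get ratios near 0.7 at two hours and 0.6 at four.

Against that, ISRIB also sustains reporter synthesis. Rescue is likely partial, since severe heat blocks translation by other routes too, and the drug is then removed. Restoring a third of normal output for an hour adds 20 minutes' production to a pool worth roughly 100 minutes. That could mask a weak benefit early, but most of the extra should be degraded by four hours. Prolonged rescue would matter more, and pulse-labelling would reveal it.

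Could an off-target action fool us? At 200 nM, ISRIB is at a usual concentration for acting on eIF2B, and a general effect on fluorescence or proteasomes would also appear at 37 °C. We would need a sizeable, heat-specific side effect, which is unlikely.

Under the stated hypothesis, we expect a ratio near one at 37 °C and below one after 43 °C. The gap should be clearer at four hours, provided vehicle cells have not already cleared their backlog, and extra synthesis may make it understate the improvement in degradation.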